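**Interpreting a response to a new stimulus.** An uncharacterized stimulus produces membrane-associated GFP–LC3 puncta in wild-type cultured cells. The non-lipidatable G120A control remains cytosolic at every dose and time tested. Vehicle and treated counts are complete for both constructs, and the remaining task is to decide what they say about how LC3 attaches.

Test both constructs in ATG5-knockout cells beside their parental line, after checking that chloroquine reveals no LC3-II in the knockout. Wild-type cells supply lipidated LC3 of their own, which may displace G120A and make an optional modification look essential. Measure each pairing against its own vehicle control. Membrane recruitment of both constructs in knockouts shows that attachment can occur without lipidation. Recruitment solely of normal GFP–LC3 in parental cells favors a requirement, as long as knockouts still form the membranes. Masking has been little studied, so let this test decide for your stimulus.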